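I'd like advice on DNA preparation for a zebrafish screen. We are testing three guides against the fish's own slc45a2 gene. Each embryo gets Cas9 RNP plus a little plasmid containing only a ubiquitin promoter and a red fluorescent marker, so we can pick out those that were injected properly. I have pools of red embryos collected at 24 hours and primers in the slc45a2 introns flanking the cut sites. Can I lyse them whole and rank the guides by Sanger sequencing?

Cas9 cutting and repair take place mainly in nuclei, so injected plasmid lingering in the cytoplasm probably stays unedited. When that plasmid carries the sequence being scored, it masks indels, and you need sucrose-purified nuclei and roughly double the RNP. Your plasmid is only a marker. Your primers amplify chromosomal slc45a2, so leftover plasmid contributes nothing to the trace. Go ahead and lyse the embryos whole, amplify the locus, and run TIDE against an uninjected control. Compare the three guides at your ordinary genomic dose.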